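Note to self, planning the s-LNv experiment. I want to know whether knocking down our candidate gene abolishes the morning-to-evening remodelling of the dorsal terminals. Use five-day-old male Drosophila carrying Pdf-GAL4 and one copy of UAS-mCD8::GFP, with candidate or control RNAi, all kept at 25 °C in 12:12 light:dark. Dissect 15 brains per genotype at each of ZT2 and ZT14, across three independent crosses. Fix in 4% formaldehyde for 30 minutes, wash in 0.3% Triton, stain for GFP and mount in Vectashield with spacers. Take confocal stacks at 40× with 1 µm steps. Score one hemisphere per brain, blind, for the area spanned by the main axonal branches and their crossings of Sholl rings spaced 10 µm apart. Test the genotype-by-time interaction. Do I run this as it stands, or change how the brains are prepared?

We are looking for a change in the morning-to-evening difference, so a preparation artefact matters most if it treats the times or genotypes unequally, or hides the remodelling altogether. Let's start with the ZT14 flies, which come out of darkness and meet the dissecting lamp. Light reaches the clock quickly, but rearranging the main branches takes hours, so an ordinary prompt dissection is unlikely to turn an evening arbor into a morning one. Both genotypes get that exposure anyway.

Could the label differ with time? If we were tracing PDF staining, its daily rhythm could masquerade as a change in shape. We are instead staining a stable membrane marker, present at one copy throughout, and scoring geometry. The control also carries an RNAi construct, so competition for GAL4 should be comparable.

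Next we might worry that formaldehyde and Triton damage fine membrane processes. That would matter if we were counting filopodia, but the main axonal branches survive this treatment well, and 40× stacks at 1 µm steps are adequate for rings 10 µm apart. Any shrinkage should be shared across groups, while the spacers prevent the coverslip from squashing the terminals and inflating their area.

Finally, could the knockdown simply alter arbor size? It could, but we have both times within each genotype, and the controls will show whether the preparation preserves the rhythm. One blindly scored hemisphere per brain avoids double counting, and three crosses show whether the result repeats. The interaction is the right test, with the knockdown's own morning-to-evening difference telling us how complete any loss is.

None of this gives us a reason to change how the brains are prepared. We can be confident that the method suits the structures being scored, so we run it as it stands.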